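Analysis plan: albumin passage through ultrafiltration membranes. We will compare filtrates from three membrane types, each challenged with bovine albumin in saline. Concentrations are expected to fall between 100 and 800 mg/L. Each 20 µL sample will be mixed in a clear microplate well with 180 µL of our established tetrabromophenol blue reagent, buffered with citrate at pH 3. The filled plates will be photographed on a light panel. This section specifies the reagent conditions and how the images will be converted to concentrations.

The reagent will remain at pH 3. Starting a unit higher is useful when this dye is dried on filter paper, where conventional acidity can weaken the response and the spot's pH may differ from the stock's. Our wells contain buffered liquid throughout, so that concern does not apply. Each plate will carry triplicate blanks and standards in saline. With exposure fixed, we will calculate log10(blank red intensity / sample red intensity), fit the standards over their linear range, and interpolate the filtrates. Samples above that range will be diluted and remeasured.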